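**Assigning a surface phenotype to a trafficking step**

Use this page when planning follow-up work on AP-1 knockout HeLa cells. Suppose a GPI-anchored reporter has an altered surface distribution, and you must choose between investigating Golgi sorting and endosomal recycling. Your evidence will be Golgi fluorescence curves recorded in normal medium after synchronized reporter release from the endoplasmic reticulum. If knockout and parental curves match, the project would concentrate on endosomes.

Matching curves cannot exclude the Golgi. In HeLa cells, AP-1 loss barely alters GPI-anchored cargo exit with microtubules present, but lengthens it 1.5- to 2-fold relative to controls without them.

1. Run both lines with and without 10 µM nocodazole, maintained from four hours before release. Removing microtubules exposes the dependence.
2. Release with 100 µg/mL cycloheximide in all samples, so new synthesis cannot refill the Golgi.
3. Image for two hours, outlining every stack with the marker GalT, because nocodazole disperses them.
4. Compare half-times of decline from peak. Time arrival separately, as late delivery can imitate slow departure.
5. Confirm that parental cells slow only modestly. If they stop, the nocodazole arm is uninterpretable.
6. Inspect intact cells for excess tubules. These probably let cargo escape unsorted, although that explanation is unproven.
7. Choose the project. With no larger defect and normal carriers, accept the original curves and pursue endosomes. With a larger defect or excess tubules, report both conditions and investigate Golgi sorting first.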